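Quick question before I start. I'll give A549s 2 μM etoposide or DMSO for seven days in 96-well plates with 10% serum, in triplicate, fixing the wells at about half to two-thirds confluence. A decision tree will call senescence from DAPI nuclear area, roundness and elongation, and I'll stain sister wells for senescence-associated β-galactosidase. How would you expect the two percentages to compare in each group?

Your tree responds to nuclear outline, while the stain responds to lysosomal enzyme activity, so it is worth asking what could move either without senescence. Etoposide can enlarge nuclei simply by holding cells in G2 with doubled DNA content. That would matter after a day or two, but after seven days at 2 μM, most surviving A549s should be durably arrested, enlarged and rich in lysosomes. If they were not becoming senescent, you would expect mainly cell loss or regrowth of small, unstained cells.

Crowding and serum starvation can give β-galactosidase staining in controls, and crowding can also distort or merge nuclear outlines. With 10% serum and fixation at half to two-thirds confluence, neither should contribute much, although the DMSO wells will need much sparser seeding or splitting to finish there.

I would expect the two percentages to agree closely in both groups. As rough estimates, both should be around 10% or less with DMSO and around 70–90% with etoposide, usually within ten points or so of each other. The tree may call a few large cycling control nuclei senescent, and faint staining may be undercounted, but the low versus high contrast should be clear with either method.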